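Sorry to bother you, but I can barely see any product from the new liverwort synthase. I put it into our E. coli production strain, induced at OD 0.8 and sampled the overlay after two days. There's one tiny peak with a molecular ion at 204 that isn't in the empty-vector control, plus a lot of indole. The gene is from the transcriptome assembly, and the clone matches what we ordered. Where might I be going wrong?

You may be doing nothing wrong. A 204 peak absent from the control is good evidence of an active sesquiterpene synthase, and poor soluble expression is the likeliest reason it's small. The indole is normal for E. coli in rich medium.

Repeat at 18 to 20°C with about 0.1 mM IPTG, if that's your inducer, for three days, and compare soluble and insoluble fractions on a gel. Run a known sesquiterpene synthase alongside. If that also gives little, the problem is precursor supply or recovery, so retransform and check the overlay method. If only yours is poor, try an MBP or SUMO fusion for insoluble protein, or codon optimisation and a stronger RBS for absent protein. If it stays scarce under a trc promoter and your strain carries the mevalonate pathway, try T7 in a DE3 host, which can supply more enzyme but won't fix misfolding.

Before ordering anything, align the protein with characterised liverwort synthases, including the microbial-type ones. Your clone can match the order while the assembly is truncated or chimeric, so check both ends, the metal-binding motifs and read coverage. Remove any predicted transit peptide.

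If the protein is complete and soluble, it may prefer another substrate. Assay lysate with GPP, FPP and GGPP separately, at about 50 µM with 10 mM magnesium chloride under hexane, since dodecane can mask monoterpenes. Also search your existing trace for sesquiterpene alcohols, which often show little molecular ion at 222. Should the enzyme remain stubborn, yeast is a good fallback.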